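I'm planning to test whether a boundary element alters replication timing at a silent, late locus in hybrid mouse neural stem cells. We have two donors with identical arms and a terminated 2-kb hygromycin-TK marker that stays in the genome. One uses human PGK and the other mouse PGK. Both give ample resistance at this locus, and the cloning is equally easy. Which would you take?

Best answer: People usually worry that a marker will be silenced in late chromatin, but both of yours give enough resistance there. I would think instead about what the marker does to the locus, since it will still be running when you take the measurement. Anything that keeps working inside the system under observation can contribute to the result, and a comparison with untouched cells lumps that contribution in with the intended change.

For you, that could mean earlier replication wrongly ascribed to the boundary, or a real delay cancelled out. Marker promoters can advance timing, probably through transcriptional elongation, although rate, readthrough and other promoter properties haven't been separated.

You couldn't guess the safer one from the names. In mouse embryonic stem cells, it is the native mouse PGK that can advance a late domain with a short marker. Human PGK leaves that same domain detectably unchanged, along with nearly all other sites examined. Neural stem cells may behave differently, so treat this as a starting choice to be checked.

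Take the human PGK donor and sequence the promoter, since plasmid maps often just say "PGK". Keep its transcript short and aimed away from long genes, because long transcription can defeat either choice. Make a cassette-only line on the same allele and compare it with parental cells by replicated multi-fraction Repli-seq. It should show no advance. If one appears, remove or redesign the marker before interpreting the boundary.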